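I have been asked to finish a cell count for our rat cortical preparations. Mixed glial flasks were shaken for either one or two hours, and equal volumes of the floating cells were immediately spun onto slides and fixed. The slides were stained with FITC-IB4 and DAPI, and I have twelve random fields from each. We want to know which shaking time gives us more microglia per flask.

Could the lectin be missing cells here? That happens in intact mixed cultures, where ramified microglia can fade into the weakly stained astrocyte layer and only the round ones stand out. There I would need Iba1 or CD11b for a total. But these cells went straight from suspension onto glass. They had no chance to extend branches, and there is no astrocyte sheet beneath them. The existing stain will do. I will count IB4-positive cells containing a nucleus, using one threshold throughout, scale to the harvested volume, and compare the yields.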